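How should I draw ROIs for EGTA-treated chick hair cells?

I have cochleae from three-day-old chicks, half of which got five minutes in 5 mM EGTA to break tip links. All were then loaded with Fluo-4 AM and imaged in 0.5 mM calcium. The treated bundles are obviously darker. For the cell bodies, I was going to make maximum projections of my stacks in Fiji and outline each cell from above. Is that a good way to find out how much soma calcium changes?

Best answer: Use side views and measure only the bottom half of each cell body. A maximum projection picks out the brightest pixels, which tend to be the puncta under the cuticular plate. Those appear to be dye-filled organelles, and they stay lit after EGTA, so you could see almost no difference.

Reslice along the cells' long axes, make sure the somata aren't saturated, and run a line profile down a few cells from each group. Start your rectangle at the soma's halfway point and end it just inside the base. Should the puncta go deeper, start lower for both groups. Skip cells with splayed bundles and very bright ones being extruded, but keep cells that are merely dim. Take the mean intensity and divide by the matched control average.

Expect to lose about half the basal fluorescence, with plenty of scatter between cells. The likely explanation is that losing transduction hyperpolarizes the cell and closes voltage-gated calcium channels. If your somata still look unchanged, inspect the rectangles for puncta. Report bundles separately, and describe both results as relative fluorescence.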